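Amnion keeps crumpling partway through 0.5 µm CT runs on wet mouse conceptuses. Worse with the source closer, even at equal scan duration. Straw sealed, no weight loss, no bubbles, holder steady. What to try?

Try wrapping the straw in a few snug layers of reflective Mylar, secured outside the field of view, and check clearance through a full rotation. A close source radiates heat that can collapse thin membranes, and the film reflects it while absorbing few X-rays. Radiation damage also worsens closer in, so next cut the dose rate and stiffen the amnion.

Move the source back and recover the voxel size with detector distance or optical magnification. Add about 0.25 to 0.5 mm of aluminium at the source to remove soft X-rays, checking that contrast survives. Collect several fast rotations, so you can average those taken before crumpling starts.

If later staining allows, postfix overnight in 2% PFA with 2.5% glutaraldehyde. Equilibrate in the scanning buffer, then embed in 1% low-melting agarose. Gel outside an intact yolk sac won't support the amnion, so window the sac and, if acceptable, nick the amnion to let gel reach both sides. For stained specimens, just-melted cocoa butter is another gentle support with a smooth background.

How much Mylar helps is uncertain, so put a fine thermocouple in a dummy straw, just outside the beam, and run at both distances, wrapped and bare. A remaining rise of a degree or more makes extra layers and gentle airflow worth trying. An hour's warm-up reduces drift but won't remove the heat. Steady temperature, with crumpling at about the same accumulated exposure, favours dose. Compare fresh specimens, since damage carries over.

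If it still crumples, stain and embed in resin, accepting some shrinkage in return for a membrane that cannot move.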